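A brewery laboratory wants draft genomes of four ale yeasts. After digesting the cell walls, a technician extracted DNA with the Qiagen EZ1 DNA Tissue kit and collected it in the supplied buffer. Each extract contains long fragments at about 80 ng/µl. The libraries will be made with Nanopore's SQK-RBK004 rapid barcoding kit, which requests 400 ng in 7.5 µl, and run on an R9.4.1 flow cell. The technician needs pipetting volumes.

**1. Five microlitres would supply 400 ng. Is that the right volume?**

No. The buffer enters the transposase reaction along with the DNA, and more than 2 µl of EZ1 eluate reportedly inhibits library preparation, possibly because it contains sodium azide. Meeting the mass target could therefore cost reads. An effect of the buffer should apply whichever organism supplied the DNA.

**2. What should go into each tube?**

Take the smaller of 2 µl and 400 divided by the concentration in ng/µl, then make it up to 7.5 µl. Here, that means 2 µl of extract and 5.5 µl of nuclease-free water, giving 160 ng. It is reasonable to proceed without cleanup.

**3. What remains uncertain?**

About 125 ng can close a bacterial chromosome, but yeast genomes are larger and need more data for equal coverage, so check the yield of each barcode. The volume limit also lacks supporting data. To check it, give separate barcodes to several volumes of one extract and to a bead-cleaned portion in water, and compare their yields.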